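To count natural killer cells in a mixture, immunologists exclude everything bearing the T cell marker CD3. After culture with activated T cells, however, killer cells wear CD3 acquired from their partners, and get thrown out. Dyeing them before mixing preserves a record of who is who.

Botanists map gene activity with a red reporter meant to stay in each cell's endoplasmic reticulum. Some remains free and enters adjacent root cells, making the active region look too wide. Both methods falter because a marker is just as visible after it moves.

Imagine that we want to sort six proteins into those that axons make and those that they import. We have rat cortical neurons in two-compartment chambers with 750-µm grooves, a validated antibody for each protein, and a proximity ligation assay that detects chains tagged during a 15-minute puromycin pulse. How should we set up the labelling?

We too want to infer a maker from a marker's position, and any traffic will flatter the receiving end. Cell bodies correspond to the T cells or the bright root cells, and axons to their neighbours. Label everything, and an imported protein could join our locally made list.

Indeed, a pulse confined to cell bodies can give axonal signal beyond these grooves in 15 minutes, perhaps by fast transport. The evidence is narrow, so test each protein. As with the dye, mark only the party you care about. Apply puromycin to axons alone, at the lower fluid volume, and fix immediately. Then pulse sister chambers on the somatic side alone, reversing the volumes, and image both compartments in both sets. List a protein as locally made when axonal labelling beats an inhibitor control while cell bodies stay dark.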